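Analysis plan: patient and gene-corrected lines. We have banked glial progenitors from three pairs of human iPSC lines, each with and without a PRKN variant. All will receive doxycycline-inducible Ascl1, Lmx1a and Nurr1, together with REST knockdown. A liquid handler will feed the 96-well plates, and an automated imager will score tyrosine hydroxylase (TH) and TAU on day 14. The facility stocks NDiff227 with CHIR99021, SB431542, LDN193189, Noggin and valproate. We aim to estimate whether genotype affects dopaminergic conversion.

The primary comparison will use B27/Neurobasal with trophic factors and none of the five stocked additives. The facility's formulation can be expected to give roughly a tenth of the TH efficiency in glial progenitors, leaving too few cells for a precise genotype estimate. Both its base and its additives contribute. Fibroblasts benefit from CHIR99021 and prefer an N2 base, so their feeding programs will not be reused.

Doxycycline at 2 µg/mL will start in glial medium one day after transduction and continue throughout. The handler will switch media on day 3.

Endpoints will be TH-positive cells per well and the TH-positive fraction of TAU-positive neurons, compared within each pair with independent batches as replicates. TAU alone will not qualify a plate, because it can look normal when TH induction is poor. Ki67 and GFAP will track residual glia, which divide more in the simpler medium.

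Because this choice rests on limited evidence, each line will first be piloted in both bases with all additives, all except CHIR99021, and none.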